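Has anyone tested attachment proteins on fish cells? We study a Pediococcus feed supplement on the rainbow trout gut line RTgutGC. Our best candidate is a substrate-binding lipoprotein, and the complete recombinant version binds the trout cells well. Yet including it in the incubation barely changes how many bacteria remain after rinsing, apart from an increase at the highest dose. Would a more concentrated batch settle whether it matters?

A higher dose could make things worse. Your protein may also coat the pediococci and anchor them to the trout cells, which can outweigh its blocking effect. Stain intact bacteria with it and compare against antibody alone by flow cytometry. If they are positive, cut the construct down to its substrate-binding domain. Use that as your competitor only after showing that it still recognises trout cells and has lost bacterial binding. Titrate it to saturation beside the complete version and an unrelated protein. If only the shortened version reduces attachment, your original assay was probably hiding real competition.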